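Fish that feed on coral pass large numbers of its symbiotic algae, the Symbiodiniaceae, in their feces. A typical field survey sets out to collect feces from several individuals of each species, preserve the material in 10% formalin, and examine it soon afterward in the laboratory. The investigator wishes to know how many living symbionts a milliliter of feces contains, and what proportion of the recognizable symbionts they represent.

Both quantities can be estimated from the preserved material with trypan blue. Symbionts that were living when fixed keep their golden-brown color, and those that were dead turn blue, probably because the former continue to exclude dye over a short staining period. Rejecting the stain because formalin kills everything therefore sacrifices real information. The procedure is workable, although it has not been shown to outperform fresh staining or scoring by shape.

1. Fix feces with 10% formalin in filtered seawater, noting the volumes of both. Fix and store healthy and heat-killed symbionts identically as controls.
2. Homogenize for about five seconds, containing the fumes.
3. Pass the suspension through 120 µm and then 20 µm nylon mesh, and retain the filtrate.
4. Stain samples and controls for five minutes with 0.16% trypan blue.
5. Make eight hemocytometer counts in brightfield with a 20× objective. Symbionts are round, about 6–12 µm across, with visible organelles and a prominent pyrenoid or accumulation body. Confirm their identity at higher magnification, and score each as brown or blue.
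6. Calculate the live fraction as brown/(brown + blue). Obtain live density by multiplying the chamber's brown-cell concentration by the combined dilution from fixative and stain. A fourfold dilution followed by a twofold one, for example, gives a factor of eight.
7. Average densities across animals, entering zero for any sample lacking brown cells. Repeat counts are not replicates.

Obligate coral eaters typically yield millions of brown cells per milliliter. Nearly all their samples contain some, yet only about half give cultures. Culture demands weeks of survival, and the gap may reflect poor culturability or fatally injured cells that still exclude dye. Fully digested cells are invisible to the count, so the fraction does not measure survival through the gut.

Long storage or another fixative calls for a comparison with unfixed portions first. For the ordinary survey, stain the fixed samples, report brown cells as an estimate of those alive at fixation, and reserve claims of growth for unfixed material.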